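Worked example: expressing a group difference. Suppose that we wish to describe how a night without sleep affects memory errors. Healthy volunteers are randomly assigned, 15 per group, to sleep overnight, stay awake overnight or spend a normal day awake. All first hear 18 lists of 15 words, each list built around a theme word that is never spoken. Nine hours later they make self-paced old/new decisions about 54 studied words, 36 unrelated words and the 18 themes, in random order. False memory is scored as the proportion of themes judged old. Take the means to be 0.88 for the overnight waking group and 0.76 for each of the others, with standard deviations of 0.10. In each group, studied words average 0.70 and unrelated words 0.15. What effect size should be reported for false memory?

If my effect size turned out to mislead, what would I have missed? My first suspect is that tired people simply say "old" more readily, which randomization wouldn't prevent. But a shift large enough to add 12 percentage points for themes should also lift acceptance of studied and unrelated words, which are mixed into the same test. Those stay at 0.70 and 0.15 in every group, with ample room to rise. General bias is therefore a poor explanation, and subtracting unrelated false alarms leaves the same gap, 0.73 versus 0.61.

I also notice that 0.88 is fairly near the ceiling, which could compress scores. The standard deviations are equal, though, so pooling them is reasonable, and the distortion is probably modest.

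I would report Cohen's d = (0.88 − 0.76)/0.10 = 1.2 for overnight waking against each comparison group, with a rough 95% confidence interval of 0.4 to 2.0. The small-sample correction gives Hedges' g of about 1.17. Alongside it I would give the raw difference of 12 percentage points, or about two more of the 18 themes falsely recognized.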